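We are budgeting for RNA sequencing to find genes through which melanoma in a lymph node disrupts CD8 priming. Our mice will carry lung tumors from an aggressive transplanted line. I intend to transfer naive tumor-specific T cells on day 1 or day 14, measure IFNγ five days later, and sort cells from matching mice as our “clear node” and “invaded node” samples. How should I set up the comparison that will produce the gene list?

Add a day 7 transfer before paying for sequencing. Your two groups differ in tumor age as well as invasion. Established lung melanoma can leave CD8 cells dividing but making little IFNγ before it reaches the node, whereas day 1 cells can respond well. Your list could therefore credit invasion with changes that precede it. Labs disagree on how this turns out, so pilot it with your line.

Transfer 2 × 10^6 dye-labeled cells at days 1, 7 and 14, using both your aggressive line and a noninvasive one. Yours could invade while the day 7 assay is running. Read division and IFNγ separately five days after transfer. Classify nodes by Trp2 quantitative PCR relative to Gapdh, with a background threshold and spiked standards, and confirm by culture. A negative PCR cannot exclude fewer than about ten cells.

If IFNγ is already low in clear day 7 nodes, drop day 1 as your invasion baseline. Sequence invaded and clear nodes at matched tumor ages, and treat differences between lines as candidates only, since they may reflect more than invasion.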